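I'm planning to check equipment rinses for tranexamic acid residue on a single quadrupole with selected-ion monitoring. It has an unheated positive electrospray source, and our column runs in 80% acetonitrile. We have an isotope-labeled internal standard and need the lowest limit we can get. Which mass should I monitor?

Consider m/z 199 as well as 158. With unheated electrospray and plentiful acetonitrile, the drug mainly forms [M+ACN+H]⁺, especially at faster flow, so [M+H]⁺ captures little of the signal. With a labeled standard, the adduct works for plasma MS/MS, but your instrument and rinses need their own check.

Run a standard through the column in full scan at working settings, looking for that co-eluting ion 41 units up. If it is minor, keep 158. If it is large, compare both ions in one batch of low-level spiked rinses, and choose by signal-to-noise, accuracy and precision.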